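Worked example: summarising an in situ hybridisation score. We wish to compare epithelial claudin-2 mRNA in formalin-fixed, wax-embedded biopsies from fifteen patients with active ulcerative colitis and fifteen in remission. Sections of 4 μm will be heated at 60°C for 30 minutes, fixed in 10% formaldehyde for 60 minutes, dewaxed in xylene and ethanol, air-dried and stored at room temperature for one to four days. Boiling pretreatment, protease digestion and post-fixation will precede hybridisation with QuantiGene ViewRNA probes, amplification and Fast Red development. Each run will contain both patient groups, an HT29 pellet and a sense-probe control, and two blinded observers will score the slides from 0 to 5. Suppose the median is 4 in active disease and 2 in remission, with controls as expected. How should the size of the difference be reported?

Report a median score of 4 in active disease against 2 in remission, a difference of two points on the 0 to 5 scale, with fifteen patients per group. Add each group's interquartile range, a plot of individual scores, a Mann–Whitney test and the agreement between observers.

The scale is ordinal, so 4 means more signal than 2, but does not mean twice as much mRNA. A suitable effect size is the probability that a randomly chosen active biopsy outscores a remission biopsy, counting ties as half. This is calculated from the individual scores and given with a confidence interval.

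Might RNA decay during the one to four days of storage have created the gap? That would require substantial loss within days, with remission slides consistently waiting longer. RNA in dry, fixed sections is fairly stable over that interval, and every run contains both groups, so storage is not a credible source of a two-point difference.

The summary can read: “Epithelial claudin-2 mRNA scores were higher in active ulcerative colitis than in remission (median 4 versus 2).”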